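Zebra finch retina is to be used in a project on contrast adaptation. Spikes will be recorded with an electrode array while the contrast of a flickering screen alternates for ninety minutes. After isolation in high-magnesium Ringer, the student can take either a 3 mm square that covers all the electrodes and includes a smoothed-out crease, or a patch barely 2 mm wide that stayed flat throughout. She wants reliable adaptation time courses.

Cells recorded from one piece of bird retina can all fail together, because a local injury can start spreading depression, a depolarising wave that advances a few millimetres per minute.

**1. Which tissue should she take?**
She should take the smaller patch. A crease may leave damage even after smoothing. Losing some electrodes costs a few cells, whereas a wave can suppress them all and distort the apparent adaptation.

**2. How should she shape and move it?**
She should trim it to a smooth, rounded outline before transfer, since corners tend to start waves even in high magnesium. She should sketch its orientation and avoid notches and slits. After carrying it on a spoon, she should cut away any forceps damage along a curve.

**3. How will she know whether this worked?**
The advice comes from uncontrolled observations in chicks and is only plausible for finches. She should confirm that identical flashes evoke stable responses throughout, and watch for a travelling milky front. Its origin shows where to look for a corner, fold or grip mark.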